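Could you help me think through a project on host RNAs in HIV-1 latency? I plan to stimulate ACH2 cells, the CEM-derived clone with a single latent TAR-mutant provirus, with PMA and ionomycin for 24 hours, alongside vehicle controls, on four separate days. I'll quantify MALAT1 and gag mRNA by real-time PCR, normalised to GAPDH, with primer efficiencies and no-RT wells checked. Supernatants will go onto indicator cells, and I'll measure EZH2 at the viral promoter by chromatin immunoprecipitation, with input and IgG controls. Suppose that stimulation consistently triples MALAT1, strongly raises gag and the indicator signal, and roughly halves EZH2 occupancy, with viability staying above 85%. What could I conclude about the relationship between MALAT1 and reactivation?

My first thought is about what else travels with the supernatant. PMA and ionomycin will still be in it, and PMA can activate the LTR reporter in common indicator lines without any virus. Because PMA acts at nanomolar concentrations, a modest dilution may not remove that effect, so some of the indicator signal could be drug. I would run cell-free medium containing both drugs through the same steps, and check that an entry inhibitor removes the supernatant signal. Still, carryover cannot explain the gag RNA measured in the ACH2 cells themselves, so reactivation has independent support.

Next I wonder about the denominator, since stimulation also changes glycolysis and can shift GAPDH. To manufacture the whole MALAT1 result, GAPDH would have to fall threefold. That seems unlikely in viable, activated cells, where a rise is more plausible and would understate the induction. Its raw Ct at equal RNA input would show this.

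Then there is the clone, with its TAR mutation and particular integration background. Could these create the link? They can affect how latency is maintained, but PKC and calcium signalling act on host genes regardless, and the stimulated and vehicle cells share the same provirus. The clone limits how far I would generalise without undermining the comparison. What matters more for interpretation is that these drugs activate NF-κB, AP-1 and NFAT, which could drive the virus and MALAT1 in parallel.

I would conclude that, in ACH2 cells, PMA and ionomycin reproducibly raise MALAT1 about threefold alongside HIV-1 transcriptional reactivation and reduced EZH2 occupancy at the viral promoter. That is a sound association, compatible with MALAT1 relieving EZH2-mediated repression, but it does not show that MALAT1 causes either change. To test that, I would knock MALAT1 down and ask whether gag induction and EZH2 loss are blunted. I would claim infectious virus release only after the carryover control.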